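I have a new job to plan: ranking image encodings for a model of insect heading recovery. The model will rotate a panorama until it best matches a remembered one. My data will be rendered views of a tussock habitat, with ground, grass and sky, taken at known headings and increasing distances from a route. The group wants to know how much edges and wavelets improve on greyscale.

Any improvement I quote depends on what I measure it from. Raw greyscale is about the worst encoding in level, unobstructed views of this habitat. With the sky zeroed, though, those pixels equal Canny edges and outperform wavelets at 1°/px. If I omit that version, I will attribute to feature extraction something a simple mask also achieves.

So I need two pixel entries, one untouched and one with every sky pixel set to zero in both the remembered and the current view.

For a score, I can use how far sideways the model gets before 10% of locations are more than 22.5° off. I will cover 0.5, 1, 2 and 4°/px, then add pitch and roll of 5° and 10°, plus an obstruction. I expect the leader to change, with adjusted pixels usually ahead under roll and Canny best under obstruction at 1 to 4°/px, so I won't pool conditions.

Each row of my table will show both pixel scores, and I will quote improvements over whichever is higher.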